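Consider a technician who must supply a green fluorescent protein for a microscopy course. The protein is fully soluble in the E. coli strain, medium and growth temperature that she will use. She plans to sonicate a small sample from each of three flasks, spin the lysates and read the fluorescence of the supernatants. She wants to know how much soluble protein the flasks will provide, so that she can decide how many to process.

A cleared lysate is a fair measure of soluble yield as long as the protein in it is really dissolved. That condition deserves thought, because fluorescent proteins in E. coli can be bright while mostly insoluble, and bench experience is that sonication can carry aggregates into the supernatant. Results differ between labs, so a worker with an uncharacterized protein should check by lysing split cultures with and without sonication. The default in that case is a provisional screen with the detergent reagent B-PER, followed by size-exclusion chromatography of the finalists.

Here, however, the protein is fully soluble in the very strain and conditions being used. There are no aggregates to disguise, and sonication is a suitable way to release it. The procedure is as follows.

1. Harvest an equal, measured volume from each flask, along with an empty-vector culture to provide the background.
2. Resuspend the pellets in equal volumes of cold buffer.
3. Sonicate on ice in short pulses, with pauses to prevent heating. Use the same settings throughout.
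4. Spin at more than 20,000 × g for 10 minutes, and collect the supernatants.
5. Dilute until fluorescence is proportional to concentration, and subtract the reading of an equally diluted empty-vector extract.
6. Convert the readings to concentrations using a purified standard of the same protein in the same buffer. Multiply by the dilution factor and the supernatant volume, then divide by the culture volume sampled to obtain the yield per milliliter.

The step that most affects this estimate is cell breakage, since intact cells take their protein into the pellet. A strongly fluorescent pellet in this preparation calls for more thorough lysis.

The technician should sonicate as planned, accept the supernatant readings as soluble yield, and process enough flasks to supply the course with a margin for purification losses.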